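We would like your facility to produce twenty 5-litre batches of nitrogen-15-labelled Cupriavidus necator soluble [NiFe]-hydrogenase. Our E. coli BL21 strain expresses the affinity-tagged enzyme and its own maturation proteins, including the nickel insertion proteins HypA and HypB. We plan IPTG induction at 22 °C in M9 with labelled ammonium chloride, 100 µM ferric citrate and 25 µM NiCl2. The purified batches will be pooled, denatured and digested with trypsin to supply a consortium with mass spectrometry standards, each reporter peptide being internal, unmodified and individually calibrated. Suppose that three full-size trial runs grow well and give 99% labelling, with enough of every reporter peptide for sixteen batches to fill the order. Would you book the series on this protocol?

What could make twenty production batches disappoint when three trials have worked? My first thought is maturation. I know BL21 as a poor host for hydrogenases, partly because its nickel uptake is weak, so even with HypA, HypB and added nickel, much of this enzyme might lack its metal centre. But the customer will denature and digest it. An internal, unmodified tryptic peptide is the same molecule whether its parent was active or not, and any failure of C-terminal processing leaves it untouched.

Poor maturation could still reach the product indirectly, if immature subunits were degraded or fell away from the tagged subunit during purification. That would leave some reporters scarce. Yet the trials gave enough of every one, so whatever loss occurs is already included in the yield. Unequal subunit recovery would also matter if peptide amounts were inferred from a single protein concentration, but each is calibrated individually. That deals with unequal digestion efficiency too.

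Could the label be diluted? Ferric citrate, nickel chloride and IPTG bring no nitrogen, and any carryover from the inoculum is already reflected in the measured 99%. Nickel toxicity, slow expression in minimal medium at 22 °C and poor aeration would worry me if I were extrapolating from small flasks of rich broth. These trials used the intended protocol at full size, however, and they grew well.

That leaves the real differences between the trials and the series, which are repetition and pooling. Three runs give only a rough idea of how often a batch will fail. Still, sixteen batches at trial yield fill the order, so twenty can absorb four complete failures or a 20% fall in average yield. Pooling averages out ordinary variation, and the consortium needs calibrated peptides from that pool, with no requirement that the batches match.

I am confident that the trials measured what this order depends on. Improving enzyme activity would mean changing a proven process for a property that denaturation destroys. I would book all twenty batches on the protocol as written.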